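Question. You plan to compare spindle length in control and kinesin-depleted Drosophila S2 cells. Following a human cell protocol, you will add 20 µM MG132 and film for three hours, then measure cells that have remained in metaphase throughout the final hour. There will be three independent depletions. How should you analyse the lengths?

Model answer. Drug timing has been transferred between species, which can make a slow response resemble none. Similarly, mice whose uteri become receptive late seem beyond rescue if given an implantation signal on the normal day. MG132 does lag in S2 cells, by roughly 30–60 minutes, so adding it at anaphase onset fails to arrest them.

For that delay to mislead, however, the result must depend on cells that divide before inhibition takes hold. Some will escape here too, but they are never measured. The qualifying hour begins two hours after dosing, well beyond the lag.

Run the protocol as written. Measure pole-to-pole distance blind to treatment, average it within each culture, and compare the three pairs of means, reporting the difference with its confidence interval.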